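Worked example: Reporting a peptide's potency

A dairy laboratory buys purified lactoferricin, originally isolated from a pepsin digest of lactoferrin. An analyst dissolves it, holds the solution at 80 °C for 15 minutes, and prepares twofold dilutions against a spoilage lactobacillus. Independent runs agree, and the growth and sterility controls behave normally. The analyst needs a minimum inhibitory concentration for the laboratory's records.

Heating is a concern for crude lactoferrin digests, whose activity may depend on components less stable than lactoferricin. For those mixtures, pepsin should be stopped by raising the pH to 8.0. This sample, however, consists of purified lactoferricin, which tolerates the treatment, and the other digest components have already been removed. The usual reading therefore stands, with no unheated repeat required. Record the lowest concentration that meets the laboratory's inhibition endpoint, together with the strain and medium. The value describes the purified peptide and should not be assigned to a whole hydrolysate.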